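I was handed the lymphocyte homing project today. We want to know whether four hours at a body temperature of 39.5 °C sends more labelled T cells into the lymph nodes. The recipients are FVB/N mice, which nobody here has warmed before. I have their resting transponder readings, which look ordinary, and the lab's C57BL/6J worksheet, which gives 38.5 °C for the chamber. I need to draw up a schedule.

Before I book any cell transfers, I need a chamber setting for these recipients. The worksheet assumes that a mouse runs one degree above the air. Some strains, such as C58/J, run about six above it, so even knocking a degree off could overheat mine. Ordinary resting readings cannot rule that out. The evidence covers few strains, and I will only learn where FVB/N falls by measuring it.

I'll take three mice whose implants are at least three days old and begin at 33.5 °C, scanning every five minutes. If they level off short of target, I'll add 0.5–1 °C and wait for them to level off again. If the warmest nears 40 °C, I'll turn the chamber down. I'll ask our vet to approve removal and cooling at 40.5 °C or any distress.

Once readings are steady, scans can be twenty minutes apart. The transfers go on the calendar when each mouse has stayed between 39 and 40 °C for the full four hours.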